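Can extra reagent give less product? It can when ketones in natural organic matter are chemically tagged for analysis. A middling dose labels best, and a great excess does little better than too small a one. The cause is unknown, but the general warning is that a surplus cannot be assumed harmless.

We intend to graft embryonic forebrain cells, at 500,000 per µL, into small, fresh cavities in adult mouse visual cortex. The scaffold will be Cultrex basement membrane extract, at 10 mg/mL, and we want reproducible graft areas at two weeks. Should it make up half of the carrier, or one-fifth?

Choosing half assumes that benefit levels off with dose, when it may turn downward. With scaffold as the reagent and graft area as the product, the firmer option could cost reproducibility. Unlike the tagging reagent, however, the scaffold must also solidify, so dilution needs a setting check.

With the closely related Matrigel, one-fifth can set despite probably missing the firm-gel threshold, while one-quarter or one-third can leave inconsistent grafts and gaps. Labs report differing outcomes, and for Cultrex this remains a suspicion.

1. Start with one part extract to four parts cold medium, and pilot 1:3 and 1:5 too.
2. Confirm setting before sealing, allowing up to 30 minutes.
3. Compare area, variation and host contact at two weeks.
4. Where set grafts leave gaps, test less scaffold before more.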